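When does a cell marker stop meaning what its name implies?

In juvenile mouse forebrain, ACSA-2 beads sold for isolating astrocytes also capture myelin-lineage cells, probably because some bear the same antigen. Their transcripts can then be attributed to astrocytes.

Likewise, a Cdh5-Cre mouse line used to label vessel lining also labels sensory neurons, probably through fleeting embryonic activity, and so inflates apparent vessel area in sensory ganglia. Both tools mark populations that their users never considered.

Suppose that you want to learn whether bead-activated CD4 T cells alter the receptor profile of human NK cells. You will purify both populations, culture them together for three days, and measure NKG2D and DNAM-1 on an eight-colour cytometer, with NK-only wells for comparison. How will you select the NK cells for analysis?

Selecting by lineage markers would assume that they stay exclusive in co-culture, and any cell sharing them would be misassigned.

| Marker | Intended cells | Also marked |
|---|---|---|
| ACSA-2 | Astrocytes | Myelin lineage |
| Cdh5-Cre | Endothelium | Sensory neurons |
| CD3, CD4 | T cells | Co-cultured NK cells |

Since the last pair is used for exclusion, your profile would omit real NK cells, probably those that contacted T cells.

NK cells can acquire CD3 during the culture itself, and become CD4-dim, so mark them beforehand. Verify purity, apply 5 µM CFSE for 10–15 minutes, quench and wash. Analyse live CFSE-positive singlets in every condition, keeping CD3-positive and CD4-dim events. Unlabelled T-only wells should leave this gate nearly empty.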